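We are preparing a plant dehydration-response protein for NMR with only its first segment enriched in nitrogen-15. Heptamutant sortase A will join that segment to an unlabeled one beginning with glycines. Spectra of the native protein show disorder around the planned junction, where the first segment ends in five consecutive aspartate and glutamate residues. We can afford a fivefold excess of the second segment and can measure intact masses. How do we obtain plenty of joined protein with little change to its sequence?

Most people would append the recognition motif directly, reasoning that a disordered chain is already within the enzyme's reach. Following how product forms shows why that can fall short.

1. Sortase must bind the motif before cutting it and transferring the segment to its partner. Disorder provides access, but binding also requires the motif's leucine to enter a hydrophobic pocket. An acidic cluster just upstream can slow ligation, possibly by hindering that entry. Therefore, inspect about five preceding residues. Here, all are acidic.

2. Because the obstacle is local, a little separation can relieve it. Insert one glycine before the motif, and keep the standard glycine after it. This is the decisive choice. With abundant partner, expect most substrate to react over several hours. A ten-residue glycine-serine spacer can reduce that to around half an hour, so choose it if degradation matters more than added residues.

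3. Product accumulates at a rate that also depends on temperature and partner supply. A short, cold incubation will probably leave much unjoined, and a fivefold excess may be slower and less complete than a very large one. Pilot the real segments at their planned concentrations at room temperature, withdrawing samples every 30 minutes for four hours.

4. The enriched segment appears mainly as substrate, joined product or hydrolyzed protein. Calling their deconvoluted mass peak areas S, P and H gives estimated conversion = P / (S + P + H). Solvent adducts, such as acetonitrile at +41 Da, represent the same molecules and belong with their parents. Stop when product stops rising.

5. Conversion cannot show whether the protein still behaves natively. Overlay the product's amide spectrum on the native one, remembering that unassigned residues remain unchecked and that function needs its own assay.

The evidence for this effect is narrow. Charge is not proven to be the cause, and the number of acidic residues required is unknown, so let the pilot set the schedule.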